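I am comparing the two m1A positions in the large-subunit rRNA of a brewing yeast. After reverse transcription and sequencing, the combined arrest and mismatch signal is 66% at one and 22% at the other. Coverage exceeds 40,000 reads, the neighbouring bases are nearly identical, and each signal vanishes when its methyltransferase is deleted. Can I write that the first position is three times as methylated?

No, because each signal is occupancy multiplied by an unknown detection probability. Reverse transcriptase sometimes copies m1A correctly, and similar neighbours do not make that equally likely. Your second position could be less, equally or more methylated, however deep the coverage.

1. Report 66–100% and 22–100% without ranking them. These bounds assume that you recover stopped and read-through cDNAs equally and combined arrest a and mismatch fraction m as s = a + (1 − a)m.

2. Purify the large rRNA from the sequenced preparation and from each deletion strain. Run nucleoside LC-MS with an isotope-labelled internal standard.

3. Multiply m1A/A by the number of adenosines per molecule. Each deletion gives the other position's occupancy, and the two should add up to the wild-type value. Compare these occupancies, allowing about 10% error.

4. Divide each signal by its occupancy to see how well your protocol detects that position. Evidence on such differences is sparse, so there is no factor to borrow.

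Short synthetic standards will not settle this, because their calibration may fail on native rRNA.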